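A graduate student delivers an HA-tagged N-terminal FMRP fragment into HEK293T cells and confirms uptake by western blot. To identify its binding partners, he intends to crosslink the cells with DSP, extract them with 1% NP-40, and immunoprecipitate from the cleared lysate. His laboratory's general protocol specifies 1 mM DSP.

**Where will his bait probably end up?**

Most will be in the discarded pellet, probably because DSP links FMRP's large RNA-protein assemblies into insoluble networks.

**Would three twofold dilutions solve this?**

They reach only 125 µM, whereas preserving solubility can require 1–10 µM.

**What should he do instead?**

He should start near 10 µM for 30 minutes at room temperature. Because that figure has limited support, he should test 0.5–100 µM, blot both fractions, and keep the highest dose whose pellet-to-supernatant ratio still matches untreated cells.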